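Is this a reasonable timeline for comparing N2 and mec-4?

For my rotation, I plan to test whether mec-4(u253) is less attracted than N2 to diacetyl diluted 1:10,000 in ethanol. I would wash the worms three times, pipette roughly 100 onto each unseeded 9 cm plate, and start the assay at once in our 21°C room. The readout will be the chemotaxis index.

Starting at once is standard, but it presents the diacetyl while your mutant is still bunched up. Washed mec-4(u253) worms clump for roughly a quarter of an hour. They could score lower if the gradient fades meanwhile, or they could arrive late and score the same.

I would let them separate first. This gives a usable assay, though it has not been shown to give a better one.

Center the worms on plates free of odorant and azide, draw off the liquid, and leave both strains for 15 minutes. Check that the clumps are gone, and try extending the wait for both if they aren't. Then put 1 µL of your diacetyl on one side and 1 µL of ethanol on the other. Give each spot 1 µL of 1 M sodium azide 5 minutes afterward.

Leave every plate equally long, over two hours, and count paralyzed animals in one stereomicroscope field centered on each spot. Your index is (odor − control) / (odor + control). Note the fraction trapped, since small counts are unreliable, and run ethanol-only plates for side bias.

Write the pause into your timeline for N2 as well as the mutant.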